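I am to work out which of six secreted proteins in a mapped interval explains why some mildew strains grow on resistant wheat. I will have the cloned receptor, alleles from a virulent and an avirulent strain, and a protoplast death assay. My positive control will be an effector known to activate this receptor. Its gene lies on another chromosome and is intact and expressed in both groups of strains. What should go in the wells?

I should test both alleles of each candidate with the receptor plus the known effector, as well as with the receptor alone. Virulent strains keep that trigger, so my interval may encode a suppressor, which would look blank without any death to reduce. Pm4 virulence maps to just such a gene, SvrPm4. One virulent isolate's allele reduces AvrPm4-triggered death in Pm4b protoplasts, while an avirulent isolate's does not. I will equalise DNA with GUS plasmid and pursue candidates whose virulent allele, but not the avirulent one, gives less death than receptor plus trigger only.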